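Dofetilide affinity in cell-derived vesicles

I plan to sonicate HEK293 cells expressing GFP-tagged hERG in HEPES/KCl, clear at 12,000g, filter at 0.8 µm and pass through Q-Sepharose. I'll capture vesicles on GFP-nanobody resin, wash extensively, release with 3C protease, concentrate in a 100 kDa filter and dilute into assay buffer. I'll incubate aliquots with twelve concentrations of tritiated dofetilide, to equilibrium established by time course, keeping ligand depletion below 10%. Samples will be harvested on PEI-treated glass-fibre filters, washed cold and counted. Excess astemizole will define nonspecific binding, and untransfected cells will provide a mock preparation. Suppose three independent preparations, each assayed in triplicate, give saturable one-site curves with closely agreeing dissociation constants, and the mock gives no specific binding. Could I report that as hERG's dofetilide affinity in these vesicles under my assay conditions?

The main question is whether anything in the preparation or harvest could produce a reproducible curve with a misleading midpoint. The usual causes are incomplete equilibration and ligand depletion, and you have addressed both, taking the time course to cover the low concentrations, where equilibration is slowest.

Vesicle orientation deserves thought, because sonication gives mixed orientations and the nanobody captures vesicles with exposed GFP. However, dofetilide crosses membranes and reaches its site from the cytoplasmic side, so selection should not prevent binding at equilibrium. Dofetilide could also partition into lipid or accumulate inside vesicles, but that should be largely nonsaturable and remain with astemizole present. Astemizole is chemically distinct and competes for the hERG cavity, while the negative mock argues against a site contributed by the resin, protease or filters. The mock will contain little membrane after affinity capture, so it is a weaker test of endogenous sites, but an abundant contaminant with high dofetilide affinity is improbable in vesicles selected for overexpressed hERG.

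Small vesicles might pass through glass fibre, although PEI helps retain them. Losing a constant fraction would lower the apparent number of sites without moving the dissociation constant. The same holds for inactive channels, losses in the concentrator, and modest dissociation during a consistent cold wash.

Finally, dofetilide binding depends on channel conformation and potassium concentration. These vesicles probably have little membrane potential, so their channels may favour different states from those in a cell under a voltage protocol. Your value could therefore differ from a patch-clamp IC50 or from binding in another membrane preparation. That would matter if you claimed a physiological affinity, but your wording already confines the result to this material and these conditions.

Yes, I would go ahead as planned and report it as hERG's dofetilide dissociation constant in these vesicles under your assay conditions. Given the results you describe, I am fairly confident that the risk of a materially misleading value is low.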